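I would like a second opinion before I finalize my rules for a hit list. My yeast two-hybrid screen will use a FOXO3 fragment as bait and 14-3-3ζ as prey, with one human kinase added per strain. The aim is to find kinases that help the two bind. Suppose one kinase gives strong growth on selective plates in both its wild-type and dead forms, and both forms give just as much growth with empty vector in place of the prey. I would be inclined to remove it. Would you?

Yes, remove it, and give the empty-vector result as your reason.

Growth with a dead mutant would not be sufficient grounds alone. When the signal reflects bait and prey coming together, a kinase can do without its normal activity in yeast and still need it in human cells. PAK5 is an example. Its dead form supports growth with estrogen receptor α and 14-3-3β, but only its active form increases receptor phosphorylation and pull-down when overexpressed in HEK293 cells. A hit like that should stay open until both forms have been compared in mammalian cells.

Your strains, however, would grow equally well with no 14-3-3ζ prey at all. The reporter is being switched on without the interaction you are screening for, so those colonies offer no evidence that FOXO3 binds the prey. There is no binding result for a mammalian experiment to follow up.

File the empty-vector plates alongside the test plates, note that growth is independent of prey, and strike this kinase from the list.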